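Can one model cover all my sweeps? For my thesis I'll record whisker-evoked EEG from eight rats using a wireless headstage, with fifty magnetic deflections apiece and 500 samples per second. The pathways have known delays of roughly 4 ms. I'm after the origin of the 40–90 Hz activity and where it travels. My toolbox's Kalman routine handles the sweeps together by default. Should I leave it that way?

Yes. The time to change that default is when rat evoked EEG goes into a General Linear Kalman Filter at 1000–2000 Hz, where pooling sweeps with the usual constants blurs the difference between the top two sources. Your headstage delivers 500 Hz, and your delays occupy two samples. In that setting the pooled fit finds the source and its targets with believable timing. Set the order to two and both adaptation constants to 0.02, run each rat's fifty sweeps together, and read the connections from squared partial directed coherence.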